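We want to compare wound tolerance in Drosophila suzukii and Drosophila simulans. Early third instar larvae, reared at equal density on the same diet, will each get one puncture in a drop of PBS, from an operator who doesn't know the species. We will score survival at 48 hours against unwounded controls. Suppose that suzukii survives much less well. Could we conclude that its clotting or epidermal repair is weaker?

Your comparison assumes that equal holes make equal injuries, which needn't hold when the thing being pierced is under pressure. The harm then depends also on how much is squeezed out, and that can vary with size, wall stiffness and what lies beneath the hole.

Early third instar melanogaster larvae regularly expel gut and fat body when punctured in PBS. I suspect your species will too, though I can't say which would suffer more. If it is suzukii, you would diagnose poor repair in animals that had lost organs before repair could begin. Blinding the operator would not remove that difference.

In melanogaster, the remedy is to puncture under mineral oil. Its benefit is an unexplained, qualitative observation, so try both media on both of your species. For the oil groups, place larvae in a 50 µL pool on about eight layers of parafilm, check that the site is submerged, and pierce the side of abdominal segment 7 or 8. Keep every group, controls included, in its medium on ice for ten minutes. Record protruding organs before returning the larvae to food, and survival the next day. If oil helps, it should leave more animals intact. In that case use it for the real comparison, scoring survival only among larvae without extrusion and reporting the exclusions for each species.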